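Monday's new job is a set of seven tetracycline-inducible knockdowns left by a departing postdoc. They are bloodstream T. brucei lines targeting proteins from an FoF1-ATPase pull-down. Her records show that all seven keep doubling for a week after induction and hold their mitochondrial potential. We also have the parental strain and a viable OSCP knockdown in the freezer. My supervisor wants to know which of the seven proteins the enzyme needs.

Healthy cells tell me little, since they can manage on a small fraction of their ATPase. I need to put that remainder under strain.

My instinct is oligomycin, but its roughly twofold response to heavy depletion leaves no room to see anything milder. Squeezing the substrate supply should separate the lines better. Carboxyatractyloside does that at the ADP/ATP carrier, and sensitivity can rise by an order of magnitude or beyond. Nobody has proved why, and experience is limited, so the OSCP and parental stocks get both compounds first. I will judge by shift against replicate scatter, ignoring potency. Intact cells may need millimolar carboxyatractyloside, which means checking that it dissolves and that we can afford it.

Then I will give four days of tetracycline and run nine threefold dilutions with a resazurin readout. Treated and untreated cultures share a plate, each normalized to its own drug-free wells. I divide the uninduced EC50 by the induced one, with parental log ratios setting my cutoff.

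Positives need native gels, safranin O and a carrier immunoblot before I blame the ATPase.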